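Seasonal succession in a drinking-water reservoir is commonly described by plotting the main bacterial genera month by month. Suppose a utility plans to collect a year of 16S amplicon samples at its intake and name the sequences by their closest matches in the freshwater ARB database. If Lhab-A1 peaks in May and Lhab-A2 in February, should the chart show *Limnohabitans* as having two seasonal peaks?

Only the May peak can be assigned to *Limnohabitans* from its label. Lhab-A2, in one version of the database, unites the *Limnohabitans* lineage LimD with GKS16, which is related to *Polaromonas*. February's peak could be either or both. A perfect match does not make the label more specific, and cold water cannot decide the matter, because the lineages can coexist.

Draw the genus curve from Lhab-A1 and Lhab-A3. Plot Lhab-A2 and the unresolved Lhab-A4 separately, as Comamonadaceae with their tribe names.

Where the winter genus matters, one workable procedure is to realign the Lhab-A2 sequences, using MAFFT for example, together with the tribe's references and named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. Check the outcome with one bootstrapped tree, locating LimD by clones FukuN55 and PIB-25, and GKS16 by clones GKS16 and JEG.e1. How well short amplicons resolve in this way is not established, and weakly supported sequences remain undecided.

Transfer only supported LimD sequences to the genus curve, and describe a second *Limnohabitans* peak if that curve then shows one.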